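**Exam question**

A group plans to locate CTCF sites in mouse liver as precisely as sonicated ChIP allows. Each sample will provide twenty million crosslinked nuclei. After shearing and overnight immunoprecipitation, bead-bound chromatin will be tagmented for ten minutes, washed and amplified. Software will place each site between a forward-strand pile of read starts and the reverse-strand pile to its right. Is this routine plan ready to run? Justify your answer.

**Model answer**

Too little material is a common concern, but twenty million nuclei is ample for CTCF.

The weakness is that fragmentation happens twice, once before selection and once after, while the analysis assumes only the first. Selection guarantees that the first pair of breaks surrounds the target. It guarantees nothing about subsequent breaks, unless every piece lacking the target is removed.

The second fragmentation here is by Tn5, which probably holds such pieces in place. For yeast factors, tagmentation gives longer inserts and read starts from both strands on both sides of the site. The evidence covers few factors, so this is a suspicion for CTCF, but the software could mispair piles and misplace sites.

The plan should change, because tagmentation can resolve sites less well than ligating adapters to the sonicated ends. The group should elute, reverse crosslinks, purify, end-repair, A-tail and ligate, then remove adapter dimers without losing short inserts. A pilot of both preparations would settle the matter for liver. After background subtraction at isolated motifs, the share of starts on the expected side should approach 1 for a clean library and 0.5 for a fully mixed one.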